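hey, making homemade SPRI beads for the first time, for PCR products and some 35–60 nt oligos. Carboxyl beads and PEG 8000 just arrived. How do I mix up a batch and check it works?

For 50 mL:

1. Wash 1 mL of bead stock (assuming 5% solids) twice in TE.
2. Dissolve 10 g PEG with 25 mL of 5 M NaCl, 0.5 mL of 1 M Tris pH 8, 0.1 mL of 0.5 M EDTA and water to 48 mL.
3. Add the beads and 25 µL Tween 20, top up, and refrigerate.
4. Test on a 50 bp ladder at 0.8, 1.2 and 1.8 volumes. Bind five minutes, wash twice with fresh 80% ethanol, dry briefly and elute.
5. Compare with input on a gel. At 1.8 volumes, expect around 80% recovery above 150 bp.

Your oligos will need isopropanol to bind well, and shorter ones need more. At 7.5% final PEG, 44% isopropanol captures most of a 60-mer but loses most of a 35-mer. To keep both, start with 234 µL beads plus 341 µL isopropanol per 50 µL sample (54.5%). Bead batches vary, so check recovery on a spare 35-mer. If it's poor, use an oligo cleanup column.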